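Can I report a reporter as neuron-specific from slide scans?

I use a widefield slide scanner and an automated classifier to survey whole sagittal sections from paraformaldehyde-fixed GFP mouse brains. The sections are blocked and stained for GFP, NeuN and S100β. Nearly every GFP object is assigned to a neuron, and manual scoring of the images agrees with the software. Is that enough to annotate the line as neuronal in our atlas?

Best answer: Such scans can arise even when astrocytes express GFP, because fixed astrocytes may stain faintly while neurons shine. You and the classifier would miss the same cells. Before blocking, heat some sections in 0.1 M Tris, pH 8.0, with 50 mM glycine (80°C, 15 minutes). Stain and scan them identically alongside unheated neighbors, thresholding each against similarly treated transgene-negative tissue. If a larger fraction of S100β cells becomes GFP-positive and negatives stay blank, build your atlas from heated sections. Support is only qualitative, so test before annotating.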